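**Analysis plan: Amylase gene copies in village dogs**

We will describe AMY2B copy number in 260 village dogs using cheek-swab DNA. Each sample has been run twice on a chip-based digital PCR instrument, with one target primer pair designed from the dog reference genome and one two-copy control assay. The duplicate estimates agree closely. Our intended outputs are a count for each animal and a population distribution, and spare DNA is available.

Every count depends on one primer pair, designed from a genome that may not represent these dogs. A copy with a blocking variant under either primer will be missed on both chips, giving a repeatable count that is one too low.

We will therefore measure two further AMY2B sites, using non-overlapping binding sites and different control loci, regardless of how well the duplicates agree. Before combining assays, we will tabulate their signed differences and flag dogs that consistently read one lower in a single assay.

For flagged dogs, we will clone products made with flanking primers, sequence them, and test whether variant clones fail while normal clones amplify.

The dropout frequency is unknown in these animals, so we will estimate it as q = missed copies / total copies. Assuming randomly distributed variants, a dog with N copies has an undercounting probability of 1 − (1 − q)^N.

The main distribution will use counts supported by independent sites. Other results will be listed unadjusted as assay-specific estimates, such as "7 detected, 8 not excluded".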